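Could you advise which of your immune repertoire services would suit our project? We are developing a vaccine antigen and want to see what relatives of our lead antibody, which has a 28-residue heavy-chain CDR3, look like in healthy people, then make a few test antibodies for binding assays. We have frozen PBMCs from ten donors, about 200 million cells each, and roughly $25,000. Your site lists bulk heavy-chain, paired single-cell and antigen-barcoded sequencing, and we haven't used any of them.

I'd start with bulk heavy-chain sequencing on all ten donors. Heavy-chain CDR3s of 28 residues are uncommon, and relatives of your lead will be a small subset of them, so depth matters most. Bulk sequencing can survey millions of B cells affordably, whereas paired single-cell runs typically recover around 10,000 to 20,000 per lane.

Thaw about 100 million PBMCs per donor and keep the rest frozen. Magnetic enrichment should yield roughly 3 to 10 million B cells. Request IgM and IgG libraries with unique molecular identifiers, paired 300-base reads and length filters that retain long CDR3s. Aim for 10 to 20 million reads per donor initially, weighted toward IgM if you care most about naive precursors. Define a relative beforehand by CDR3 length, gene usage and known contact motifs, and try that definition on the free Observed Antibody Space database to estimate the depth you need.

Bulk data will not identify the native light chains. For binding assays, pair 10 to 20 candidate heavy chains with your lead's light chain or its germline version, and include the lead as a control. This is most informative when the heavy-chain CDR3 dominates binding, and a negative result may simply reflect poor pairing.

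If you also make an inferred germline of your lead, settle any ambiguous D-J junction residue by searching your data for that junction with the position as a wildcard. Take the most frequent residue, counting each clonotype once per donor and checking that donors agree. It may be neither the mature nor the D-encoded residue, but better represents the cells your vaccine must prime.

Antigen-barcoded sequencing is the better choice if your main question is which cells bind your antigen, or if the light chain is critical. It gives native pairs, but needs a validated probe with enough affinity to capture rare precursors. Paired sequencing without antigen enrichment would probably find too few relatives to justify the cost.

As a provisional budget, allow $15,000 for bulk sequencing, $6,000 for antibodies and assays, and $4,000 in reserve. Ask for a quote that includes B cell enrichment and a two-donor pilot. If it comes in high, sequence fewer donors deeply and save the remaining cells for an antigen-barcoded follow-up.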